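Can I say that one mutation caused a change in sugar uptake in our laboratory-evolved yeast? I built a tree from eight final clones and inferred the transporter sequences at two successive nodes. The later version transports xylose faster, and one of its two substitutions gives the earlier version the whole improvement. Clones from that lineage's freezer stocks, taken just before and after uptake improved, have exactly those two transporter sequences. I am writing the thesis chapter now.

Yes, you can. A small tree is a worry when it is your only evidence for when a substitution happened, since independent later gains can be reconstructed as a single earlier one. Your freezer stocks supply the timing directly: both proteins really existed, and the residue appeared in the interval when uptake improved. Your mutant supplies the effect. Sequencing more final clones is unnecessary for this claim. Report the archived sequences beside the uptake assays, and name the substitution as the cause of the transporter's improvement.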